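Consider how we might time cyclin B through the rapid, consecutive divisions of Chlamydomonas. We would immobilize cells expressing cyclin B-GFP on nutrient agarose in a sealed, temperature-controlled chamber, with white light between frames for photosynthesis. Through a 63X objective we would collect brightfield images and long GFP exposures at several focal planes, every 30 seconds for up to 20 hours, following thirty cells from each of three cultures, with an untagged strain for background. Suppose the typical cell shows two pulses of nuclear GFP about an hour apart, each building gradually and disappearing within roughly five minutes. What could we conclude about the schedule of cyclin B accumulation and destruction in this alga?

The excitation light does more than reveal GFP. Chlorophyll and carotenoids absorb blue light strongly, and Chlamydomonas also has blue-light photoreceptors. Imaging every 30 seconds for 20 hours gives 2,400 stacks. Assuming five planes at one second each, that is roughly three hours of focused illumination, probably far brighter than the growth light. The resulting photoinhibition and reactive oxygen can delay or arrest division, with much of the dose arriving before mitosis begins.

The effect need only add tens of minutes, or remove one division, to change the answer. Well-grown cells commonly divide three or four times, at intervals of roughly 30 to 40 minutes. Two pulses an hour apart therefore fit stressed cells, although smaller mothers normally divide only twice. The untagged strain receives the same light and cannot expose the problem.

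The sealed chamber could also restrict carbon dioxide, limiting growth and division number. This is probably minor for sparse cells on acetate medium, and sealed but unexcited cells, compared with an open plate, would reveal it.

The recordings would show that nuclear cyclin B-GFP rises and falls abruptly under these conditions, consistent with mitotic destruction, but the pulse number, spacing and accumulation time probably reflect light stress and should not be taken as the normal schedule. The experiment should use one plane, short exposures and intervals of about three minutes, beginning shortly before division. Cleavage timing and daughter number should then match those of similarly sized cells followed by dim brightfield alone.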